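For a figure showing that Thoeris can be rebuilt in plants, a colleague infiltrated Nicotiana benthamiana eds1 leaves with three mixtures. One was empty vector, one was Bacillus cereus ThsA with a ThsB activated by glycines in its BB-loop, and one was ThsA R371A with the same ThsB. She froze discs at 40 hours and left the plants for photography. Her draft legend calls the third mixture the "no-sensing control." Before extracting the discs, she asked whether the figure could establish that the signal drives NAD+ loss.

These three mixtures cannot establish that, chiefly because neither ThsA protein was expressed alone. The legend assumes that R371A rests at wild-type basal activity. Yet the SLOG domain appears to double as a brake, and this pocket substitution can drain NAD+ and kill tissue in about five days without ThsB. If her third patch dies, she might wrongly blame ThsB toxicity or conclude that signal is irrelevant. Choosing a neighboring pocket residue carries the same risk.

She should repeat the infiltration with wild-type ThsA and R371A each alone, next to catalytically dead N112A, empty vector and constitutively active SARM1. Unstimulated wild type is the essential reference because it lowers NAD+ mildly itself. She should then repeat that set with activated ThsB and with its catalytic-glutamate mutant.

Each strain should start at an OD600 of 0.4, with empty vector bringing every mixture to 0.8. If the producer depletes NAD+ or kills by itself, she should dilute it until it does neither, which can take an OD below 0.01. Her 40-hour sampling is right. She should add ion leakage from day three and score death on day five or six, remembering that green tissue may still have lost NAD+.

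Once a blot shows comparable ThsA levels, deeper depletion by R371A alone than by wild type alone indicates autoactivity. Her label is justified only if basal activity is not raised and active ThsB adds nothing. If NAD+ has already bottomed out, she must reduce expression to judge the response. An R371A/N112A double mutant should eliminate both depletion and death.

The revised figure should use wild-type ThsA with dead ThsB to control for signal, and N112A to control for NADase activity. Its legend should confine any claim to this enzyme and host. A released brake is plausible, but a stronger response to plant metabolites has not been ruled out.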